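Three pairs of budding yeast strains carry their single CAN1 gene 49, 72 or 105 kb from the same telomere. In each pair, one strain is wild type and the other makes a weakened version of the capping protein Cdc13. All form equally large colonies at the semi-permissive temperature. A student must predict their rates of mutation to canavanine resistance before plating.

**Do equal colony sizes imply equal rates?**

No. Colony size reflects most cells, while a minority with extensive resection and hypermutable single-stranded DNA can produce most mutations.

**What should she predict?**

She should expect about four times the wild-type rate at 49 kb, twice at 72 kb and no change at 105 kb, because the effect ends near 90 kb.

**How can she check?**

These estimates may not transfer between alleles or arms. She should compare median rates from at least twelve cultures per strain, adding more at 72 kb.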